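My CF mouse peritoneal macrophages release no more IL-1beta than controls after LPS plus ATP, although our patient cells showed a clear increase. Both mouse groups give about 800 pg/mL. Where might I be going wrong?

You may be doing nothing wrong. At 800 pg/mL the assay is working, and mice don't reproduce every human CF phenotype. Before accepting that, I'd check these in order.

1. The model may retain CFTR, so look up the full strain name. Gut-corrected FABP-hCFTR knockouts express human CFTR in marrow and alveolar macrophages, and possibly peritoneal ones, which may mask a difference. If that's your line, test your cells by RT-PCR for human CFTR, which mouse-specific primers miss, and repeat in a line without the transgene. F508del mice retain some CFTR function, so a transgene-free null compared with co-housed littermates is the stronger test.

2. The stimulus may be saturating. Try 1, 10 and 100 ng/mL LPS for three to four hours, followed by 1, 2.5 or 5 mM ATP for 30 minutes. Include LPS-only wells, measure TNF before ATP to compare priming, and check LDH for unequal cell death. A gap only at lower doses would mean you were at the ceiling.

3. The cells may not be comparable. If your patient cells were monocytes, they regulate IL-1beta quite differently, so try mouse marrow monocytes. For airway cells, use alveolar macrophages. If you elicit with thioglycollate, try resident cells, since elicitation changes their activation state.

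Once the strain is settled, run the dose grid, using five or six mice per genotype and treating each mouse as one replicate. If the curves overlap in the matched cell type too, and those cells are confirmed CFTR-deficient, report the negative result. The patient increase could be human-specific or acquired through chronic infection, and knocking out CFTR in healthy human cells would test whether it is intrinsic.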